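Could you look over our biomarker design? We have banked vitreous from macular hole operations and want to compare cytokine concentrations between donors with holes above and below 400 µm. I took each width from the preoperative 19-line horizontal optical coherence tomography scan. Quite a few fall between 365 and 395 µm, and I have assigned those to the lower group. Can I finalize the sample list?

Flag those donors as probably exceeding 400 µm. Hole size means the narrowest gap along the widest meridian, which runs off-horizontal about three quarters of the time, so your widths are approximate lower bounds. Wherever centered radial scans exist, measure that gap directly. Otherwise, add 45 to 50 µm unless the hole is known to be round, and list raw width, scan mode and likely group. This allowance is rough and thinly validated, so check it in any donors scanned both ways, and compare cytokines under both groupings.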